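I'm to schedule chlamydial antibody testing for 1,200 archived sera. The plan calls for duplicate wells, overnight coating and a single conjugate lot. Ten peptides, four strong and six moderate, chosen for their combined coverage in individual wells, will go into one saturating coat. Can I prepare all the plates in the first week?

That would commit me to ten ingredients splitting a fixed capacity. Whatever one takes, another loses, and faint contributions vanish first. I'm reminded of the mutant RNA sensor RIG-I, which gathers extra RNA but yields hardly any stimulatory material, probably because host RNA crowds out viral RNA.

My wells could likewise be full, yet offer little of the peptide a given serum needs. I'd undercount positives, and the duplicates would agree perfectly well.

Excess antigen is no assurance. Mixtures typically fall below the serum's best peptide anyway, probably through one-armed binding, and moderate peptides lose much more sensitivity than strong ones. Other labs' experience with small mixtures is uneven, so I need my own comparison.

Week one goes to running the strong four, the full ten and separate wells on the same sera, including weak reactors. Each mixture gets its own cutoff from negatives. I'll compare positives at matched specificity, confirm the chosen format on independent sera, and only then coat in bulk.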